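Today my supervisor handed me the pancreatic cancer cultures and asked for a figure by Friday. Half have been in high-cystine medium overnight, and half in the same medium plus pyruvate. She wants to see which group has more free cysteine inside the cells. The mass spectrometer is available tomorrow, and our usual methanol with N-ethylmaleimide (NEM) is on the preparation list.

I cannot use NEM for this comparison. Even a little pulls cysteine out of its reversible pyruvate adduct, so both groups could look identical despite different free pools. I will extract in plain 80% methanol and use HILIC–MS to measure 1DC and 3GC, the irreversible conjugates cysteine forms with triose phosphates in living cells. After normalising to cell volume and labelled standards, I will plot fold changes. These are lightly tested surrogates, so I will check that they follow cystine supply and that pyruvate leaves triose phosphates and conjugate export unchanged.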